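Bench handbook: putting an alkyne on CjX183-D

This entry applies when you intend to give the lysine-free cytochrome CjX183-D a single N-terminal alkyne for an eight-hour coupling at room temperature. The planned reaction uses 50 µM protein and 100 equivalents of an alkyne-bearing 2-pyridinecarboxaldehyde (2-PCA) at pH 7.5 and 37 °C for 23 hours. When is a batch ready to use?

Mixed batches arise because 2-PCAs add extra labels to this cytochrome at unidentified sites. About a quarter to two-thirds stays doubly labeled despite dialysis.

1. Dialyze for 24 hours at 4 °C, so that you judge only persistent labels.
2. Count labels by intact mass spectrometry, since lacking lysine does not ensure single labeling.
3. Recount after eight hours of room-temperature dialysis, because labels can detach.
4. If doubles persist or singles are scarce, screen other reagents, including an oxazoline or 2-ethynylbenzaldehyde, which label this protein once. Use the batch that passes both counts.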